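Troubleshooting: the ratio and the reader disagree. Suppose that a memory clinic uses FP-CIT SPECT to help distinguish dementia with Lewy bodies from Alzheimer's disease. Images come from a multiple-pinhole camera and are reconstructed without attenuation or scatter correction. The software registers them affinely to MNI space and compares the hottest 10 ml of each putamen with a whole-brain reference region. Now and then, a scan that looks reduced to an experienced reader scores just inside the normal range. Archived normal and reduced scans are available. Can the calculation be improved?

After affine normalization, the mean of a fixed number of hottest putamen voxels gives higher binding ratios in smaller heads. Normal values climb by roughly 10% for each 0.2 increase in DET, the factor by which registration multiplies volumes. A fixed 10 ml can therefore leave a small-headed patient with mild loss above the cutoff. On this camera and reconstruction, the remedy is to let the voxel count grow with DET.

1. Register each scan to MNI space with a 12-parameter affine transformation, and save the matrix A that maps native to template millimeters.

2. Compute DET = |det(A[:3,:3])|, leaving out any voxel-size scaling. Values should run from about 0.9 to 2.0 and center near 1.4. If small heads get the low values, you have the inverse matrix.

3. Measure reference uptake as the 75th percentile of brain parenchyma, excluding the striata, thalamus, brainstem and cerebellum.

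4. Place a generous mask of about 57 ml over each putamen.

5. Average the N = round(1,250 × DET^0.6) hottest voxels in each mask. This assumes 2 mm voxels, and gives 1,530 voxels at a DET of 1.4. On another grid, replace 1,250 with the number of voxels that fill 10 ml.

6. Calculate the specific binding ratio as (mean / reference uptake) − 1, and report the lower side.

7. Reprocess the archive and derive new normal limits and a new cutoff. Normal ratios will drop by about 10%, but the cutoff need not drop in step, so do not simply multiply the old one by 0.9.

Expect the head-size slope to fall by just over half. Agreement with expert readers improves modestly, with more reduced scans detected at a slight cost in specificity. Once the new limits are in place, recalculate the disputed scans and judge them against the new cutoff.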